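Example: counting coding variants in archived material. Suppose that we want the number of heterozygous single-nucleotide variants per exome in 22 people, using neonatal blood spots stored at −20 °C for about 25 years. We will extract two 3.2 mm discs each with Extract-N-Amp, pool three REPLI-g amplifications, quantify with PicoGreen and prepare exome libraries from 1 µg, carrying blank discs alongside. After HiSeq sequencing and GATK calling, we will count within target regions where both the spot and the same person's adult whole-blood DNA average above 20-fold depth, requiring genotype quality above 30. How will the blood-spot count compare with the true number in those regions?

Two discs hold roughly 6 µL of neonatal blood, containing tens of thousands of nucleated cells. Dry, frozen storage preserves their DNA well. Extraction leaves some on the paper, and only part of the extract is amplified, but each reaction should still receive hundreds of genome copies or more.

Allele dropout becomes serious when only a handful of usable copies start a reaction. Losses would therefore have to be much greater than expected, and pooling three reactions further evens out random imbalance.

False heterozygotes could arise from damaged bases or copying errors. However, phi29 polymerase proofreads, and an error originating in one of hundreds of templates rarely approaches the allele fraction needed for a confident call.

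Amplification and capture also underrepresent some sequences, especially GC-rich ones. The shared depth requirement removes most of these from the comparison. Because it uses regional averages, a few shallow sites will remain and fail the genotype quality filter, causing a small loss.

The blood-spot count should therefore be close to the true number in the retained regions, roughly within a few percent and probably slightly low. Site-by-site agreement with the adult DNA can confirm that gains and losses are both small.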